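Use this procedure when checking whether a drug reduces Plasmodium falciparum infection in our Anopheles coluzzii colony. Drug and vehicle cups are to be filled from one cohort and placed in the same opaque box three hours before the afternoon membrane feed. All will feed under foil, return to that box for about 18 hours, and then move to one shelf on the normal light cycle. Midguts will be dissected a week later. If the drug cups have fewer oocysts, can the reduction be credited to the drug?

Yes, subject to the ordinary checks on controls and replication. Covering becomes a problem when it differs between groups. Anopheles coluzzii that spend the periods before, during and after a P. falciparum feed in dark enclosures are more often infected, with higher oocyst counts, than those in standard light, even when they feed at the same time and their meals do not measurably differ. Covered vehicle cups set against uncovered drug cups could therefore flatter an inactive compound.

In this procedure, all cups share the foil, the box and the schedule. Covering cannot explain a difference between them, so make the usual comparison.

1. Allocate the cohort to drug and vehicle cups and box them together as scheduled. This gives both groups the same starting material and the same wait.
2. Prepare both meals from one culture, with the same amount of vehicle, so that the drug is the only difference in the blood.
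3. Feed the cups simultaneously under foil, and remove unfed females in the same way from each. Females that take no blood cannot test the drug.
4. Return the cups to the box, then move them together to 12 hours light and 12 hours dark. This keeps their handling shared until dissection.
5. Count oocysts in every dissected midgut, including the zeros, because both the proportion infected and the mean count depend on them.
6. Confirm that the vehicle group is infected well enough to reveal a reduction. Individual feeds can be weak even with dark handling.
7. Compare proportions infected, and calculate percentage oocyst reduction as 100 × (1 − drug mean / vehicle mean). Do this within each of several feeds, since infection varies from one feed to the next.

Report a consistent reduction as an effect of the drug, with no correction for the foil or the box.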